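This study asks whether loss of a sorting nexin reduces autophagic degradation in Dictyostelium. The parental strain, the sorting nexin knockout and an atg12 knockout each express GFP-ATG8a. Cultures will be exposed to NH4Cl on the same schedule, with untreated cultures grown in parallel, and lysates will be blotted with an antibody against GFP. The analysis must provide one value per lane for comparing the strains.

Scoring free GFP near 27 kDa is the usual first choice, and it is correct here. That readout can mislead with tandem RFP-GFP reporters, whose fluorophores may stay together as a 54 kDa product and leave no detectable free GFP. These strains carry GFP as their only tag, so no such pair can form.

We will therefore subtract background and calculate free GFP / (free GFP + full-length GFP-ATG8a) for each lane. Identically treated strains will be compared, with the atg12 knockout used to confirm that GFP release depends on autophagy.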